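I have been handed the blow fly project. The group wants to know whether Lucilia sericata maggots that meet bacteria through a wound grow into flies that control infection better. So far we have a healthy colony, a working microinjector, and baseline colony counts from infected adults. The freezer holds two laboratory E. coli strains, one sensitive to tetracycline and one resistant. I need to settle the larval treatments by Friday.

The standard move would be to inject heat-killed cells so that no infection carries into the adult. But something carrying over may be exactly what protects the adult. In mosquitoes, dead cells do about as little as a sterile wound, whereas live cells or undegradable beads can cut adult loads by more than half. Using dead cells alone, I could miss a real effect.

I will therefore build the experiment around live bacteria.

1. I will grow the sensitive strain overnight in LB at 37°C and inject it fresh into feeding third instars. The mosquito dose of about 34,000 colony-forming units is only a starting point, so I will first check that maggots tolerate it and emerge.
2. I will plate every inoculum. My actual dose is colonies × dilution factor × injected volume ÷ plated volume, in matching units.
3. Other maggots will get nothing, sterile LB, culture heated at 95°C for 10 minutes, or 1 µm carboxylate-modified microspheres at 0.2% solids in PBS. The beads ask whether lasting material is enough without infection.
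4. I will challenge five-day-old flies with the resistant strain, homogenize them singly after 24 hours, and plate on tetracycline. That keeps the larval strain out of my counts.
5. I will reserve unchallenged flies for hemocyte counts and antibiotic-free plates, confirming which colonies are my E. coli. I will also check them for tetracycline-resistant residents.
6. I need three independent trials with at least ten flies per treatment and sex, analyzed for treatment, sex and their interaction.

If both live cells and beads fail, I will check delivery first. If bacteria linger or hemocytes are already raised, I will call any protection transstadial immune activation. The persistence idea is unproven and comes from another insect, so my killed group might yet work. Either way, clearance alone will not tell me about survival.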